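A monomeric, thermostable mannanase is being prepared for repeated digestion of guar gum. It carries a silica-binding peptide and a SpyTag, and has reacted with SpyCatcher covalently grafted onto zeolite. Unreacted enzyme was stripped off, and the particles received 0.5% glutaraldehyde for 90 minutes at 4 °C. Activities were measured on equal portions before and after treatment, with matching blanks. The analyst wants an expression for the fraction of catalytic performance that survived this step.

The usual approach divides particle activity after treatment by particle activity before it. Its flaw is that the ratio says nothing about whether the enzyme is permanently held. To see whether that matters here, consider how the readings arise.

1. Let N be the amount of bound enzyme and k its apparent activity per unit amount. After blank subtraction, the initial rate is A₀ = kN.

2. Treatment may damage active sites or hinder substrate access. If it multiplies apparent activity by s, the rate becomes A₁ = skN.

3. Let f be the fraction held permanently. Once everything removable has left, and assuming both fractions are equally active, the particles give A₂ = fskN.

4. Dividing gives A₁/A₀ = s, whereas the securely retained activity is A₂/A₀ = fs. The ordinary ratio therefore overstates the useful yield whenever f is well below one.

5. Now ask what determines f. When a silica-binding peptide alone holds an enzyme on bare zeolite, attachment is reversible and the surface offers no amines. Retention requires a network between proteins. A short, cold exposure to 0.5% glutaraldehyde can leave f near one half, and bringing it close to one can take about 10%. Buffer washes conceal the shortfall because the peptide withstands them, so an eluent such as 1 M betaine is needed to reveal it.

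6. In this preparation, SpyTag has formed a covalent bond with SpyCatcher, which is itself bonded to the support. Unreacted molecules have been removed, and a monomer has no subunits to shed. Thus f is essentially one regardless of the glutaraldehyde dose.

7. Substituting f = 1 gives A₂/A₀ = A₁/A₀ = s.

The analyst should keep the 0.5% preparation and report 100 × A₁/A₀ as usual, using blank-corrected rates within the linear range of the assay. Durability can then be measured over successive guar digestions.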